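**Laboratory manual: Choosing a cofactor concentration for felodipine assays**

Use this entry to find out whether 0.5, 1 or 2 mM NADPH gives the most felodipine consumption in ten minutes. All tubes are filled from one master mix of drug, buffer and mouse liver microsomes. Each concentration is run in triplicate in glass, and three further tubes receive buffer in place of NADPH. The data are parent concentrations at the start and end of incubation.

Sharing a control becomes unsafe when a hydrophobic drug is tested across different microsome preparations, whose background losses may differ enough to mimic all the turnover. These tubes come from one master mix. The buffer-only additions therefore already provide this preparation's own control, and it serves every NADPH level.

1. Confirm the starting concentration against the dose, because felodipine can be lost during mixing.
2. Stop and extract every tube in the same way, limiting plastic contact, to keep recovery comparable.
3. Average the final parent in the three tubes lacking NADPH. This measures the background common to the whole set.
4. At each cofactor level, compute 100 × (control average − parent remaining with NADPH) / starting parent. This removes the background and leaves percent NADPH-dependent depletion.
5. Check that depletion stands clear of control loss and replicate variation, since a difference within the noise is unresolved.
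6. Compare the three levels directly. If they agree within scatter, record that extra NADPH gave no detectable gain over ten minutes.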